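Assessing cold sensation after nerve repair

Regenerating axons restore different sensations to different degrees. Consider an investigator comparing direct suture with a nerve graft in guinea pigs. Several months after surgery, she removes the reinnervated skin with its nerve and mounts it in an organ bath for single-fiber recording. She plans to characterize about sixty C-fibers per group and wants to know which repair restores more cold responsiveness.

Most people would begin by locating receptive fields with a rod and cooling each one. This gives the percentage of responders and should be retained for that purpose. However, a class absent from n units may still represent about 3/n of the population, or 5% with sixty. If those few fibers fire intensely, recovery is understated and unequal repairs can appear equal. Being mechanosensitive does not protect them from omission.

Each group therefore needs a second, cold-based search. Maintain the bath at 33–35°C with rapid flow, since cooler skin can mask fibers that activate near 30–32°C. While recording from a fine filament, guide a small ice cube over the corium without contact. Wherever firing starts abruptly and subsides on withdrawal, place a ring, confirm a single unit, rewarm, and cool to about 7°C over 60 seconds. Then test mechanical sensitivity.

Examine 100 or more filaments per group and report the fraction that were positive. Display the two samples separately, because ice preferentially finds strong responders. Differences resting on a handful of fibers remain tentative until repeated with comparable effort.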